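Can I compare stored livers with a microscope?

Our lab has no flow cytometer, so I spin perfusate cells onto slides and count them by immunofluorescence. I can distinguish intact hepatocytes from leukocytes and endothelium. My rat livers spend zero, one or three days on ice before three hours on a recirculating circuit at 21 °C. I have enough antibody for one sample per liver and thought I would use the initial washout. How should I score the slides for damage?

Best answer: Make your slides from the mixed reservoir after the full three hours, having diverted the first 100 ml, and collect before rinsing with fresh fluid. Across randomly chosen fields, score 100 × intact hepatocytes / all nucleated cells.

Badly damaged livers give up their intact hepatocytes later in perfusion. Washout slides could therefore make your three-day group look far better than your one-day group, and changing the counting instrument cannot fix that. Validation is sparse, so confirm that groups with higher slide scores also make less bile.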